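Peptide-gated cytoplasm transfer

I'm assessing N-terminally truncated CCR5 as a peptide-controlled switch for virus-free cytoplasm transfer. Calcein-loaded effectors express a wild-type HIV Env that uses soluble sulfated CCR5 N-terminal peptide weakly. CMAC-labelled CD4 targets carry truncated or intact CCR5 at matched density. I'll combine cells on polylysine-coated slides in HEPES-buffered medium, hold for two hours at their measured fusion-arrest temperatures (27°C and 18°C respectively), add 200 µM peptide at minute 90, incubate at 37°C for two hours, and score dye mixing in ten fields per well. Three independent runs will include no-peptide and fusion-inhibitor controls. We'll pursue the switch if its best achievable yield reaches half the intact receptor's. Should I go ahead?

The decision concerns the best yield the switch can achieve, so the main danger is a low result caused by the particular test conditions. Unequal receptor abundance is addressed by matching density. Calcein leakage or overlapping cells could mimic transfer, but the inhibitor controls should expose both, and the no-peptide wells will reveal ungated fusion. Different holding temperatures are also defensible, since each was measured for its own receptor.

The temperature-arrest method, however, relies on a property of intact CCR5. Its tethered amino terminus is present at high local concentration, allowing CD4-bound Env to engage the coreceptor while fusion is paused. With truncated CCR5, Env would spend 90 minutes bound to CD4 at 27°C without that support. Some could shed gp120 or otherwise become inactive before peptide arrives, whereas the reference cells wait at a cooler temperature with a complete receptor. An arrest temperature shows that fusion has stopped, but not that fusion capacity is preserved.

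Even if all the Env survives, though, what progress can it make without peptide? The hold is useful because it gives coreceptor complexes time to form. If truncated CCR5 can be engaged only once peptide is bound, the first 90 minutes contribute nothing to that step, leaving 30 minutes against the reference's two hours. Weak use of the peptide suggests that this Env needs more assembly time than usual. A longer peptide-free wait would not provide it, and going straight to 37°C would probably make slow assembly compete with faster inactivation. Early peptide within the hold gives the most time for engagement while also removing the period in which Env waits unsupported.

The size of the gain is uncertain, but addition at minute 90 risks a yield below half for reasons of scheduling alone. Go ahead with 200 µM peptide present from cell mixing, throughout the two hours at 27°C and the two hours at 37°C. Confirm that fusion remains arrested at 27°C with peptide present, and judge the switch on that yield after subtracting the no-peptide background.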